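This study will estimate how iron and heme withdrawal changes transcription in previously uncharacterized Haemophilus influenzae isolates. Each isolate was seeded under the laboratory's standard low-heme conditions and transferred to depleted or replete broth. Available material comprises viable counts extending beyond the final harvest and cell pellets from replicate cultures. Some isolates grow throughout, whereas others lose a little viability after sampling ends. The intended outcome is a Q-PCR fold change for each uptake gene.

Any reproducible decline, however modest, will place that isolate's preceding samples on hold, including those collected at maximum counts. Heme shortage can apparently make RNA erratic before viability falls, so excluding only late harvests is insufficient.

Affected isolates will be regrown from seeds containing several heme concentrations, including 2 μg/ml. We will adopt the lowest that gives sustained viability, reproducible RNA and clear regulation. Because the timing of RNA failure is not established, total RNA and target yields must agree across independent cultures at every harvest before fold changes are reported.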